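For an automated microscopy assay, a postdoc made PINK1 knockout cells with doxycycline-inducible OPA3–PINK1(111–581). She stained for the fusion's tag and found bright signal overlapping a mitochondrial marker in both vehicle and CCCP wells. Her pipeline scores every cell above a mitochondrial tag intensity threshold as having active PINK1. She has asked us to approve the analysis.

The pipeline measures localization, and it may be calling inactive cells positive. PINK1 held on the outer membrane by an anchor can accumulate with no detectable ubiquitin or Parkin phosphorylation, even under CCCP. Activation is better predicted by arrival through the TOM complex with an intact helix, starting at Ile111, that packs against the C-terminal extension. Her fragment retains this helix, but OPA3 takes it around TOM.

She should score phospho-Ser65 ubiquitin staining in its own channel. The plate needs wild type, kinase-inactive D384A and HSP60–PINK1(111–581) at controlled expression, each given vehicle or 10 µM CCCP for three hours. Parallel lysates can confirm depolarization through OPA1 cleavage. She should normalize staining to the mitochondrial marker, then to depolarized wild type. If only wild type and the HSP60 fusion respond, she should use one of those.

The prediction comes from limited immunoblot evidence, and labs disagree, so her own wells must settle it. Reported Parkin recruitment might reflect high expression or feedback. If anchored cells stain, she should titrate doxycycline and compare phosphorylation with recruitment.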